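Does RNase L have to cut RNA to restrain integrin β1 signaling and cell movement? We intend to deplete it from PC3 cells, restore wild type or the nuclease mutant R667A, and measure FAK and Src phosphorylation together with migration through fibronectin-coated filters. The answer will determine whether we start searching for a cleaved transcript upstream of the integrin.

A construct rescues when it supplies enough protein with every property the phenotype needs. Failure therefore means that something needed is missing, without identifying it. R667A removes cleavage, but might conceivably disturb binding too.

It follows that the most informative addition is a mutant that loses activity by another route. Y312A alters a 2–5A contact and, like R667A, gives no rRNA cleavage in poly(I:C)-treated HeLa cells. Yet it restores suppression of PC3 migration where R667A fails. Run both beside wild type and vector.

A solitary exception cannot overturn R667A, since inactivity in HeLa needn't mean inactivity in PC3. Hence measure expression and cleavage in PC3, changing variants if the rescuer still cuts.

Any assay can miss faint activity, so also remove the nuclease domain, using residues 1–335, whose effect on migration remains open. Leftover endogenous enzyme could assist that fragment, so test it in knockout cells.

Judge phosphorylation and migration separately. Where all the mutants fail, pursue a transcript as a reasonable hypothesis. Where a mutant lacking detectable activity and the fragment both rescue, conclude that cleavage isn't needed.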